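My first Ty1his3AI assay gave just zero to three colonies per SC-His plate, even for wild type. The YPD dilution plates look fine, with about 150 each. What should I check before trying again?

Check the growth temperature first. Ty1 transposes poorly at 30°C, so grow cultures from about 5,000 cells/mL at 20°C, then incubate the plates at 30°C. Harvest near 10⁷ cells/mL (roughly two days) and plate immediately, since saturation or regrowth can lower the His+ frequency.

Next, check how many cells you plated. Chromosomal reporters often give only one His+ colony per million to ten million cells, so SC-His needs about 100 million, roughly 10 mL at that density, pelleted and washed.

If your reporter is galactose driven, maintain plasmid selection, pregrow in raffinose and induce with 2% galactose without glucose. Also streak a known His+ strain to test the medium.

To sort this out quickly, grow wild type to that density at both temperatures and plate the cells from 1 and 10 mL of each. If all stay nearly blank, return to the frozen stock and confirm the reporter by PCR.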